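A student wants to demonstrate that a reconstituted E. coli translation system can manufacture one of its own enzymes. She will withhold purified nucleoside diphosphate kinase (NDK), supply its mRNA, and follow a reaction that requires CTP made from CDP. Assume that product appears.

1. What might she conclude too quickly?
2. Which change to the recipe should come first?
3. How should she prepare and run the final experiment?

1. She might credit new NDK with work done by contaminants. The other components can supply the activity, probably through carried-over host enzyme.

2. She should omit trigger factor, which peptide synthesis does not need. Its preparations can contain high NDK-like activity that resists stringent repurification. This is known from one laboratory, and other batches count as possible carriers. Omission removes that contaminant, though it might not lower CTP formation if the enzyme is adenylate kinase.

3. She should take the remaining proteins through two successive affinity columns in stringent buffer. Ribosomes are diluted 20-fold in base (20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate, 7 mM 2-mercaptoethanol) with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. They are pelleted at 150,000 g for 2 h at 4°C, rinsed and dissolved in base with 30 mM KCl. After repeating this wash, she dilutes tenfold in low-salt buffer and reconcentrates on a 30 kDa filter, three times. She then runs the cleaned mix with and without NDK mRNA, attributing only the extra product to new enzyme.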